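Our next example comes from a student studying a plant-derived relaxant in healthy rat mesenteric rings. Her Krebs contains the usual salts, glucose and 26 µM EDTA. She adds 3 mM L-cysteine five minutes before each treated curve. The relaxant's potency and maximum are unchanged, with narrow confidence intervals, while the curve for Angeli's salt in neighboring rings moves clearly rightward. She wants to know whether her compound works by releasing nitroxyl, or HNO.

When would we distrust overlapping curves? We would distrust them in buffer without a chelator, where cysteine can leave even an authentic HNO donor uninhibited in these arteries. But her Krebs contains EDTA, and the shift with Angeli's salt confirms that scavenging works in her preparation.

So we read the result at face value. She subtracts the pEC50 with cysteine from the control value, reports that difference and the change in maximum with confidence intervals, and concludes that the data argue against extracellular HNO. She has no reason to repeat the experiment.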